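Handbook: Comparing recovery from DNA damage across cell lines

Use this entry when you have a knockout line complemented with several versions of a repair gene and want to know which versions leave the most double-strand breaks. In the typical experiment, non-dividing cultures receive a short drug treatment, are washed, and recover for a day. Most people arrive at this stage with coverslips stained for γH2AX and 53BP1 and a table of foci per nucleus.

1. **Measure physical breaks by neutral comet in every line.** Include wild type, empty vector and especially the mutants that appear healed. Foci report signaling, which genotypes may not sustain equally. Both stains depend on one pathway and can vanish together over unrepaired DNA, making a severe mutant look mild.

2. **Find a usable dose.** For camptothecin, try 25 µM for one hour and adjust until tails are distinct without saturating. A negative comet below the assay's sensitivity cannot prove complete repair.

3. **Take untreated, washout and 24-hour samples.** Use serum-free recovery medium to maintain quiescence, and pair the samples with vehicle controls because baselines vary.

4. **Repeat the staining alongside.** Match the dose and timing, or a discrepancy could simply reflect treatment. Add earlier points for kinetics.

5. **Run the gels.** After embedding and lysis, electrophorese in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3, for one hour at 0.5 V/cm. Keep apoptotic-looking comets in a separate category so that dying cells do not inflate the defect.

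6. **Rank on E(24).** Calculate E(t) = treated mean tail moment − control mean tail moment for each of at least three independent experiments. Also report E(24)/E(0), since starting damage may differ. Lines you cannot separate share a rank.

7. **Examine chromosomes when the assays conflict.** Force premature condensation by fusing about five recovered cells per mitotic cell in 50% polyethylene glycol. After one hour at 37 °C with demecolcine, spread, stain with Giemsa and count fragments in excess of untreated cells. This supplies a second physical readout.

8. **Report only what you measured.** Persistent tails and fragments without foci indicate unrepaired breaks that foci missed, but do not establish why. How often this happens is unknown, and no correction factor exists. Rely on foci alone only for genotypes you have validated this way.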